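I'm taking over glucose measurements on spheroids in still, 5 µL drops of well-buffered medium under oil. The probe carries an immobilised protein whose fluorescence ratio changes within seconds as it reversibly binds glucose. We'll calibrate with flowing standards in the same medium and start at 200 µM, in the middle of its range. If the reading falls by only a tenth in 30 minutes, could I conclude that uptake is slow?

Evaporation could disguise a decline, but the oil takes care of that. I pause longer over carrying a flow calibration into a motionless drop. With an oxidase electrode this can mislead, because the signal comes from peroxide, which may pile up and hide a steep fall in glucose. For that to happen, though, the sensor has to make something. Mine only binds glucose and lets it go, so there is no product to accumulate, and the ratio follows the concentration present now.

I can read the result straight from the calibration curve. A fall of a tenth would be 20 µM in 5 µL, or 100 pmol over the half hour. I would accept that slow depletion as real and report about 3.3 pmol per minute per drop.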